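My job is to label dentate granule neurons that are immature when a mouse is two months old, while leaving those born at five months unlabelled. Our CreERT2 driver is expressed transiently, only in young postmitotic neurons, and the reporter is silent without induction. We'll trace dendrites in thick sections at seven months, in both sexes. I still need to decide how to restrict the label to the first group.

These are successive cohorts using one driver, so I should ask whether a pulse meant for the first could reach the second. When it can, stronger expression in the later cells may outweigh the falling drug level. That is probably why early induction of T-CreERT2 favours late mesoderm.

But those mesodermal cohorts are hours apart, and mine are three months apart. A short tamoxifen course will be long gone, and no amount of CreERT2 in the later neurons can make use of an absent drug. Nor can they inherit the label, since the driver is off in dividing progenitors.

Ordinary pulse labelling will do. I'll give our standard short course at two months, let it clear, and collect the brains at seven months.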